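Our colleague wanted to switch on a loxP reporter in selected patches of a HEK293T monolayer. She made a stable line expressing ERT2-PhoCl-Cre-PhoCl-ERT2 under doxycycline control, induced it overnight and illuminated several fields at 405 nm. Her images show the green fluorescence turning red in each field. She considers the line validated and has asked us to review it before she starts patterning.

Her Cre is tethered at both ends, so release takes two cleavages. In stable, inducible cells this layout can turn red without recombining, possibly because one anchor often stays attached. She should rebuild it as Cre-PhoCl-ERT2-linker-ERT2, using full-length Cre with a free N-terminus, so that one cleavage removes both anchors. Some dark leak will remain, which she can limit with a low doxycycline dose washed out after 24 hours. Evidence for these layouts is limited, so validation means comparing reporter switching in lit and dark wells after five to six days.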